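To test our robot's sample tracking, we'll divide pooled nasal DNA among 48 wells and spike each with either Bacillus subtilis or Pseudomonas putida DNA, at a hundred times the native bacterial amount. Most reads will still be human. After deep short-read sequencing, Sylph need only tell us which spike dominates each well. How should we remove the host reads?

Filtering ahead of detection can decide the fate of anything supported by very little evidence. In nasal material, very-sensitive-local Bowtie2 on unpaired mates can delete around two-thirds of the species Sylph would otherwise list, chiefly the rare ones. Whether they are mostly real or spurious is unresolved.

Your native species may well thin out in this way. To affect the tracking test, however, the filter would have to erase an organism supplying about 99% of the bacterial DNA in a deeply sequenced well. Your spike will be far above the detection limit, and the length of the list beneath it doesn't enter your answer.

One standard strict pass will do. Run `--very-sensitive-local` against T2T-CHM13 with mates separate, keep the pairs that survive whole, and match each well's top species to the plate map.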